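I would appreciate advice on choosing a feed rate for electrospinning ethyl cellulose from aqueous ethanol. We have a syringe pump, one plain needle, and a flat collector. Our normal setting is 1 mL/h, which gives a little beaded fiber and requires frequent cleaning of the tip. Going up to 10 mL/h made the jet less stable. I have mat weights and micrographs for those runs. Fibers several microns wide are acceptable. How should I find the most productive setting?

Extend your screen to 150 mL/h, even if the intermediate runs look bad. This system can deteriorate and then recover as flow rises, so stopping at 10 mL/h and returning to your normal setting could cost you about a hundredfold in output. Fast delivery probably outpaces drying at the tip, and ethanol loss may precipitate the polymer in flight, which would explain why it lands as fibers.

1. Prepare 20% ethyl cellulose, about 10 mPa·s grade, in 8:2 ethanol/water by weight.
2. Work in a fume hood and ground the collector, because you will release substantial flammable vapor. Check that the pump can handle the back pressure, which may stall it above 150 mL/h.
3. Spin downward from a 22 G needle at 15 kV across 20 cm, near 25 °C and 40% humidity.
4. Run 1, 10, 30, 60, 100, and 150 mL/h. Jetting may remain intermittent at 30 and 60. At 100–150, expect the cone to withdraw into the needle while a broad, steady jet emerges. Keep running when you see this.
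5. Collect for ten minutes per setting, vacuum-dry, and weigh. Calculate yield as dry mass divided by the product of feed rate, time, and polymer mass per solution volume, using grams, milliliters, and hours. Some fiber will be lost to the walls.
6. Examine beads and diameters by electron microscopy, and cut fibers frozen in liquid nitrogen to see internal pores. The fastest feeds should give porous fibers roughly 6 μm wide, more uniform than your present ones.
7. Adopt the highest rate that repeatedly gives a steady jet and separate, bead-free fibers.

Expect more surface area but weaker mats, and avoid this regime if you later need nanofibers or solid fibers. These settings rest on one formulation and apparatus, so repeat the screen whenever you change grade, solvent, or polymer.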